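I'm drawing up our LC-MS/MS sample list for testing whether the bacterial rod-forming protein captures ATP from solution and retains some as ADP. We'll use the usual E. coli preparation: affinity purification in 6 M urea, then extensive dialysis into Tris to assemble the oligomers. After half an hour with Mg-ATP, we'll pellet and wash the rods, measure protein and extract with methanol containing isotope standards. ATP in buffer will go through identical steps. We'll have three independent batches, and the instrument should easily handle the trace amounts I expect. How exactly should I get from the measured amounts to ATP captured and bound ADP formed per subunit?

The tempting calculation is to subtract the ATP buffer blank and divide by pelleted subunits. That covers ADP in the stock, spontaneous hydrolysis and adsorption to tubes, while the isotope standards cover ion suppression. It also assumes the rods start empty.

Would urea and dialysis guarantee that? They should remove most nucleotide, but the protein comes from cytoplasm containing millimolar ATP, and oligomeric proteins can retain structure in 6 M urea. Dialysis removes only what dissociates, and reassembly could trap the remainder. A milligram of a 25 kDa protein is 40 nmol, so just 1% occupancy contributes 400 pmol. You expect traces, so even 99% stripping could leave a background as large as your signal. Inherited ADP would look exactly like product, and a blank without protein cannot reveal it. I can't say it will be there, but the risk is real.

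Free ATP trapped in the pellet seems more manageable. Five microliters at 1 mM holds 5 nmol, but three hundredfold washes nominally reduce that to femtomoles. Washing also removes weakly bound nucleotide, so your result will describe what is stably retained.

I would therefore add one sample per batch: rods incubated with magnesium but no ATP, then pelleted, washed and extracted identically. Convert isotope ratios to moles of ATP and ADP per whole pellet. For each nucleotide, subtract the ATP buffer blank from the treated rods and divide by the moles of subunits in that pellet. Then subtract the amount per subunit in the matching untreated rods.

The ADP difference is your net bound ADP formed, the ATP difference is net ATP retained intact, and their sum is net ATP captured per subunit. Calculate these within each batch and report the mean and spread of the three. If untreated rods already carry appreciable ADP, exchange could hide new binding, so read the differences as net gains rather than total turnover.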